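In a comet assay, broken DNA streams out of a cell's nucleus to form a tail. Repair inhibitors help reveal damage, but in differentiated airway cultures the usual dose enlarges the tails even in controls. Nobody knows why these cultures are so susceptible. The raised background makes a test chemical harder to detect.

Immune cells in collagen droplets offer another example. With attractant added evenly to gel and medium, they should wander aimlessly, yet they can creep outward, perhaps because the gel soaks up attractant. Counting that movement as zero shortchanges the response to a real gradient. Both controls generate some of the signal themselves.

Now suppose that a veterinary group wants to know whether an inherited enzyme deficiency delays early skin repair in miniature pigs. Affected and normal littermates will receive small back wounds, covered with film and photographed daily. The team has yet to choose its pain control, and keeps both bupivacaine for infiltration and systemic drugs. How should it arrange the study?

The normal pigs will define healthy repair while under medication, and a reference nudged towards the abnormal leaves less difference to find. The drug could act as the inhibitors or the evenly added attractant do, leading the team to conclude that the enzyme is irrelevant.

There is a specific reason for suspicion. In mice, bupivacaine injected at the wound can slow early closure for days and obliterate a genotype difference, even when both groups receive it and heal by the usual date. Other laboratories' results are mixed, and whether pigs respond this way needs checking.

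Simple subtraction won't help, because the genotypes may respond unequally. The team should randomise affected and normal pigs to bupivacaine or saline, with suitable alternative pain relief for all, and compare the early genotype gaps, counting each animal once. Matching curves could argue against a role for the enzyme only if they also match without bupivacaine.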